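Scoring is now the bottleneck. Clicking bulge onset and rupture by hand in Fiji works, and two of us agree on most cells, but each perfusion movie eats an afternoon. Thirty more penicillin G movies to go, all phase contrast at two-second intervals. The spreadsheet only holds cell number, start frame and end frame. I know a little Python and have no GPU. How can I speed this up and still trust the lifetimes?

I'd have a script propose the frames and confirm them yourself. Rupture is abrupt and easy to detect without a GPU, while onset needs more checking.

1. Correct drift, click each cell once in Fiji, and save the coordinates. Crop around each with tifffile, leaving room for growth.

2. Use scikit-image to threshold the cell and measure its contrast and maximum width over time.

3. Call rupture at the bulge's sharpest lasting contrast loss. For onset, start with width exceeding baseline by about 15% for three frames.

4. Show ten frames around each call to accept or correct, flagging collisions and focus jumps. Add an outcome column, recording lost or unruptured cells as censored. Flow can detach bulges, which stop growing and persist, inflating lifetimes, so review stalled ones for a gap or independent movement. Log detachment and its frame as a separate outcome, report the fraction per condition, and recheck the longest lifetimes you've already scored.

5. Tune on two scored movies and test on another. Your spreadsheet lacks positions, so unless you saved ROIs or numbered overlays, you'll need to relocate or rescore about fifty cells. Aim for lifetime errors no larger than the disagreement between you two, with no bias by condition.

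Keep scoring a random 10% blind, and save coordinates from now on.

If onset remains unreliable after a day or two of coding, automate only rupture and step backwards from it to click onset by hand. A Fiji macro that logs position and frame on a keypress will speed that up considerably.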